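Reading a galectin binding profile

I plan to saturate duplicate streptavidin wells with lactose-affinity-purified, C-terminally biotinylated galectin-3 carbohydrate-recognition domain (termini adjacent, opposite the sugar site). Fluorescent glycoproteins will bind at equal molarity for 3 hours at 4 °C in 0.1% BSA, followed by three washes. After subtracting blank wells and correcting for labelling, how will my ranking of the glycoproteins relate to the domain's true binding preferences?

The first thing I would consider is whether tethering changes what the domain can bind. To reorder your glycoproteins, the attachment would have to distort the sugar site or block some ligands more than others. Your tag is on the opposite face, so capture should leave the site pointing into solution. It also sits beside the point where the N-terminal tail normally joins, so the domain already tolerates an attachment there. Purification on lactose selects folded, active protein, and leftover lactose binds weakly enough to leave when you rinse the coated wells.

The other consideration is multivalency. Individual galectin-sugar contacts are generally of micromolar affinity or weaker and dissociate quickly, so what survives three washes is mostly glycoprotein held by several domains. A saturated surface provides that opportunity, and it is why the assay works. It also means that the number and spacing of suitable glycans count along with their individual affinities. This can reorder ligands relative to their single-site affinities, and a protein with one good site may score poorly. However, presenting many suitable glycans is a real part of being a good galectin ligand, and clustering will not make unsuitable glycans bind well.

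Your ranking should therefore be a good qualitative guide to the domain's preferences among these intact glycoproteins, with no reason to expect distortion from the tag. Expect proteins rich in accessible N-acetyllactosamine, especially branched or repeated units, near the top, and those with only high-mannose or heavily α2,6-sialylated glycans near the bottom. Report it as relative binding to the immobilised galectin-3 domain. The signal ratios are not ratios of dissociation constants, and ligands near background cannot be reliably ordered.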